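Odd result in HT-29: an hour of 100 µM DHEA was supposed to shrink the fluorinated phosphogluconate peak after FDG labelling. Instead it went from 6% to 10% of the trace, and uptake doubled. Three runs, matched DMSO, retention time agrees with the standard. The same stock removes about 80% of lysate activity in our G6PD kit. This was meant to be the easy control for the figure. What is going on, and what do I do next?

Most likely the rise is real. DHEA and G6PDi-1 can both increase this peak and FDG uptake, though this may not hold everywhere, so check in your cultures. Your kit uses glucose-6-phosphate, and DHEA may inhibit its oxidation while favouring that of FDG-6-phosphate. DHEA's cellular inhibition is also unreliable, but a bigger peak shows neither failed inhibition nor increased glucose flux.

Your numbers imply about 3.3 times as much labelled product, which could reflect faster formation or slower removal. DHEA can also inhibit respiration and recruit glucose transporters, adding to uptake.

I'd drop DHEA as the figure's inhibition control. Instead, knock down G6PD and its endoplasmic reticulum counterpart H6PD separately, alongside non-targeting siRNA, confirming by immunoblot at about 72 hours. Expect G6PD knockdown to shrink the peak and H6PD knockdown to barely change it, but verify that first. If the peak persists, check for coelution with a different gradient.

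To explain the rise, assay lysates with glucose-6-phosphate and unlabelled FDG-6-phosphate separately, with and without DHEA (30 mM substrate, 0.6 mM NADP+, 340 nm). Activity towards FDG-6-phosphate may be undetectable without drug.

Then compare vehicle, DHEA and G6PDi-1 (10 and 50 µM) in cells, keeping the drugs present during an hour's labelling in 1 g/L glucose. Report lactone and acid together, relative to FDG-6-phosphate and as activity per protein. A parallel rise in FDG-1-phosphate suggests broader metabolic changes. Measure NADPH/NADP+ and lactate in unlabelled wells. More lactate without a fall in that ratio would support an off-target DHEA effect.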